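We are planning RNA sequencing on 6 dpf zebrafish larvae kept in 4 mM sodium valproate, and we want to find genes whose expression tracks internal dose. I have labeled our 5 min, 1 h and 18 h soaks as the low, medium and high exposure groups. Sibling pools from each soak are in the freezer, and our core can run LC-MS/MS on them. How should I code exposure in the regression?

Larvae of this age have working livers and kidneys, and their drug content can fall while the bath stays constant. For valproate, expect roughly 1 : 3 : 1 across your soaks, with only 2–3% of the bath concentration inside at 1 h and about 1% overnight. Your "high" group may hold no more than your "low" group, so those labels could pass off time-dependent genes as dose-dependent ones.

Laboratories differ on this decline, so assay the siblings before sequencing. Calibrate in larval matrix for tissue levels of 4–400 µM, and divide ng/g by 144.2 to get µM, assuming 1 g/mL. Prepare a dip-and-wash control too, since adhering medium can rival the signal.

Use measured concentration as the exposure variable, keep duration distinct from it, and include untreated controls at each time. Separating dose from duration properly will take several bath concentrations at one time point. Adding 3 h and 8 h pools will help locate the peak. Finally, check the overnight bath's concentration and pH and score larval health, because toxicity also changes expression.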